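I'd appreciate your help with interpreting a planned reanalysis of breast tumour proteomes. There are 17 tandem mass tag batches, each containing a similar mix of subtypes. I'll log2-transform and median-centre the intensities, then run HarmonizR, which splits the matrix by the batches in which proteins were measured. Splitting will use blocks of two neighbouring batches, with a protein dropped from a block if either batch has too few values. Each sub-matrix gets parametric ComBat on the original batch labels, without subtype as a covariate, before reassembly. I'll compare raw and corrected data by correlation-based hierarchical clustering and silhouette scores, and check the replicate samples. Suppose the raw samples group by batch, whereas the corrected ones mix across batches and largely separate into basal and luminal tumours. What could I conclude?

Clustering by batch is expected in raw tandem mass tag data, because each batch has protein-specific offsets that median-centring cannot remove. Mixing after ComBat is also expected, since it aligns batch means and variances. The informative finding is the basal and luminal separation.

Could the correction itself have distorted that biology? Omitting subtype matters when batches differ in composition, because ComBat then subtracts real differences as though they were technical. Your batches contain similar mixes, so their mean differences are mainly technical and the subtype contrasts within them should survive. ComBat also never sees the subtype labels, so it cannot push samples towards them. Blocking discards some measurements of patchily detected proteins, but the retained values are still corrected by their original batch, and the basal and luminal distinction involves many well-measured proteins.

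You could conclude that batch effects dominated the raw data, and that HarmonizR reduced them enough to reveal real subtype structure. Batch silhouette scores falling towards zero, subtype scores rising and replicates from different batches moving closer together would quantify that improvement. A few tumours outside their expected cluster would be unsurprising given breast cancer's heterogeneity, and the corrected matrix would be a reasonable basis for comparing subtypes across all 17 batches.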